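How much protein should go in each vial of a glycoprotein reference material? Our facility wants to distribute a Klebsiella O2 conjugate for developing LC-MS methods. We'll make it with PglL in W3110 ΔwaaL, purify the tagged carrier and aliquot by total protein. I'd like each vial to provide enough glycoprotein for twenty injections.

Your fill depends on conversion, since total protein includes unglycosylated carrier. With PglL and O2, this host's residual wbbH-wbbL genes can leave only about a tenth modified, versus about nine tenths after their deletion.

Some systems manage with ΔwaaL alone, so check yours. On an unsaturated anti-tag Western of induced lysate, divide the upper ladder (absent from a no-PglL control) by total carrier signal. If it's mostly ladder, keep the strain. If conversion is low with O2 synthesis confirmed, delete wbbH-wbbL and compare conversion and yield with the parent. Set the fill using the better strain's measured glycoprotein content.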